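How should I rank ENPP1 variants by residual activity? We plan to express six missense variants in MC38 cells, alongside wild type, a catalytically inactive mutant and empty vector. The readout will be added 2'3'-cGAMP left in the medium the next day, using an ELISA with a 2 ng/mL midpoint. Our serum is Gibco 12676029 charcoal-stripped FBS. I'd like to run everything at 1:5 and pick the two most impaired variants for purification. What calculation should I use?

A single 1:5 dilution could make partly active variants indistinguishable from dead ones. With this serum, 100 ng/mL cGAMP survives the night on MC38 cells that lack ENPP1 or express an inactive form. Those samples would reach your ELISA at around 20 ng/mL, ten times its midpoint, where you risk losing the differences you care about.

1. Switch the cells into DMEM with 10% of your stripped serum. It works for this assay, though it hasn't been shown to beat ordinary FBS.
2. Add cGAMP to 100 ng/mL, save a starting sample, and incubate for 20 hours at 37 °C. If you want an inhibitor control, treat only those wells, 30 minutes before the cGAMP. Inhibitor added everywhere as a preservative would mask differences between variants.
3. Qualify your lot with the same incubation in replicate wells containing no cells or inhibitor, with and without 10% serum. Keep it if neither set declines by more than the replicates vary. Replace it if only the serum set declines. If the serum-free set drops too, troubleshoot your handling and the ELISA.
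4. Make 1:50 your first dilution for empty-vector, inactive-mutant, cell-free and starting samples. This is the change that matters most, as it puts undegraded cGAMP near 2 ng/mL.
5. Run wild type and all six variants at 1:50 plus something less dilute, such as your 1:5. Active ENPP1 does consume cGAMP in this medium, and you don't yet know where each variant falls.
6. Correct in-range readings for dilution. Calculate relative loss as (empty vector − variant)/(empty vector − wild type), using final concentrations.

That ratio is an endpoint score, and it won't separate variants that all exhaust the substrate. Check expression as well, since a poorly expressed protein also scores low. Then purify the two lowest-scoring variants that express adequately.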